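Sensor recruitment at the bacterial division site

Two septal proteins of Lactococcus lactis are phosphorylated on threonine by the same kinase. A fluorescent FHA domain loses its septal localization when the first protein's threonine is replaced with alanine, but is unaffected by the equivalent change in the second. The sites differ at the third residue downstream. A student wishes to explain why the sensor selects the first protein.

The +3 difference is an insufficient explanation, because selection in cells can survive an exchange of entire local motifs. Two further possibilities, neither firmly established, require testing. One is an additional binding surface. Model both intact phosphoproteins with the domain, choose a distant contact specific to the recruiter, and disrupt it from the substrate side, the sensor side, and both. Reduced localization is informative only with preserved phosphorylation and normal amounts of unaggregated sensor. The other is greater phosphosite abundance or accessibility, suggested when FHA domains preferring different peptides all follow that same protein.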